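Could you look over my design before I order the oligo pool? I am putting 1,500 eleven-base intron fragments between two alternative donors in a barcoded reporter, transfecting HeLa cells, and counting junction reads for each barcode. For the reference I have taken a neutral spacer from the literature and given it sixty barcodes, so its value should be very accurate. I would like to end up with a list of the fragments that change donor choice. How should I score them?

Spread those barcodes over six to nine unrelated eleven-base controls. Sixty copies of one spacer all share its bias. If it was selected only against exonic motifs, it may harbor an intronic element that represses the intron-proximal donor, and fragments that repress equally would score zero. Before ordering, check every control, with its junctions, against conserved intronic motifs as well as exonic ones. After sequencing, compare their distal read fractions, since even motif-free inserts can act. Set aside and report any whose shift fits a motif match, show unexplained outliers, and score fragments against the average of those retained.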